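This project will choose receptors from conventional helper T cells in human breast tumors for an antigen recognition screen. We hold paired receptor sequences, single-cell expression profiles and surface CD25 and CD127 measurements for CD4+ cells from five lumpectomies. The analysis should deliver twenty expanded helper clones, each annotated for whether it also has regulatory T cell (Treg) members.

We will rank candidates by abundance among CD25-negative cells, tallying CD25+CD127+ and CD25+CD127-low members separately. Accepting every CD127+ cell as a helper could fill the shortlist with Treg-like clones and exaggerate helper–Treg sharing, because double-positive cells in breast tumors can resemble activated Tregs and carry their receptors.

Since supporting evidence is sparse, we will compare FOXP3, CCR8, LAYN and CTLA4 among all three populations per tumor. Clones confined to the CD25+ gates will qualify only if they lack that program and strongly express CD40LG, TCF7 and ANXA1.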